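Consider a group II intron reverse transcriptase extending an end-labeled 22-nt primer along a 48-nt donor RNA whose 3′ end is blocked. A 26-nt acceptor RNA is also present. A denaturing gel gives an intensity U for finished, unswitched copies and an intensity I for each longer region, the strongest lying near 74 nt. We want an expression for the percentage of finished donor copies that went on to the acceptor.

One label per molecule makes intensity proportional to number. However, longer molecules can arise from acceptor switches, jumps to another donor's interior or blocked end, or free primer starting at template ends. Even 74-nt products may therefore lack acceptor.

Sequence each region without selecting for acceptor. If fraction c of its reads starts with a properly primed, finished donor copy, it contributes I × c completions. If fraction a of all its reads continues from such a copy into acceptor, it contributes I × a successes. Summing gives 100 × Σ(I × a) / [U + Σ(I × c)]. This unvalidated expression assumes unbiased reads, so check it roughly against a no-acceptor reaction.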